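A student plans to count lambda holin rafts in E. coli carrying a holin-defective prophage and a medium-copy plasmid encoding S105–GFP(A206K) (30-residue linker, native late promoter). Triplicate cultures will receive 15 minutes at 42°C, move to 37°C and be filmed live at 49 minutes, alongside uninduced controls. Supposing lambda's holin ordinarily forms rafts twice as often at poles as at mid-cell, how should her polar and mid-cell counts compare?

The obvious expectation is about two polar rafts for every one at mid-cell. Heating induces the prophage, whose Q protein activates the late promoter on the plasmid, so the fusion accumulates on roughly the normal schedule. Since the prophage supplies no working holin, the fluorescent protein is the one forming the rafts, and 49 minutes is near the usual time of triggering.

What could undo this is the tag. GFP is about 27 kDa, more than twice the mass of the holin, and tagged proteins can form artificial clusters that collect at the poles. To distort her ratio, GFP would have to stick to itself, obstruct holin packing, or be made in such excess that the fusion aggregates.

The construct makes each of these unlikely. The A206K substitution disrupts GFP's dimer interface, removing the main cause of tag-driven clustering. Holin assembles through its transmembrane helices, while GFP sits in the cytoplasm on a 30-residue tether, roughly 10 nm if fully extended, which leaves considerable room for a barrel about 4 nm long. Expression should also be near the natural range, because lambda normally transcribes this gene from tens of replicated genomes, comparable to the copy number of her plasmid. The tag could shift triggering somewhat, but that would mainly alter how many cells have rafts at 49 minutes, and she is comparing positions within the same cells.

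The straightforward expectation therefore holds. She should count roughly twice as many polar rafts as mid-cell rafts, provided she defines the regions in the same way as the supposed ratio. Of 300 rafts in those two categories, about 200 should be polar and 100 at mid-cell, with some scatter among the three cultures and essentially none in the uninduced controls.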